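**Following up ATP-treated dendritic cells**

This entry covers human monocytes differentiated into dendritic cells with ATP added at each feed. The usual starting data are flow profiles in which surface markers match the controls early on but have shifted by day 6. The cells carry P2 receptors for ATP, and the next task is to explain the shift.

1. Postpone the P2 antagonist panel. Cultures can degrade ATP through CD39 and CD73 to adenosine, which uses different receptors.
2. Run vehicle, ATP and equimolar adenosine, each with and without a CD73 inhibitor. Replenish adenosine often, because it disappears quickly.
3. Measure adenosine in promptly quenched medium, since an unverified block proves little.
4. Pursue adenosine receptors if inhibition disables ATP while adenosine remains effective. That bypass shows the cells can still respond.
5. Pursue ATP or another breakdown product if the shift persists despite a confirmed block.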